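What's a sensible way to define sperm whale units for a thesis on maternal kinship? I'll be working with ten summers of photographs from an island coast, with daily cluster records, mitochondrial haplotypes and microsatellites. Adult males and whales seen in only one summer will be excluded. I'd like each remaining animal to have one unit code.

Best answer: People usually worry about passing visitors, but your exclusions already remove the one-season animals.

Think instead about giving a single code for a whole decade. Any method that stores connections indefinitely loses their timing, so a recent alliance can look like a lifelong bond.

With the standard rule, which links whales identified within two hours in two or more years, converging units can share a code while still mostly apart. You might then report a unit of mixed ancestry and miss that it began as two families.

Treat those codes as provisional, because the rule only ever adds links, often too many for a single-bridge check to catch. Ignoring genotypes, build daily half-weight networks for each well-observed summer. Modularity above roughly 0.3 suggests subdivision, but its absence in a thin season proves little. Count how often subsets are together and apart. Give intermittent companions one code with module labels. Give originally separate sets that become almost inseparable their own codes, and add a column for the merger year.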